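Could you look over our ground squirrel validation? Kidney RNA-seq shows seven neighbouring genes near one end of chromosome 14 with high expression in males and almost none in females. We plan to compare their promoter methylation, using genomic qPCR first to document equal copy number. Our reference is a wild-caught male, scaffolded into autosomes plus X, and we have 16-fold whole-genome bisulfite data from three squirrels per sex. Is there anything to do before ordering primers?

Yes, find out whether your females carry those genes. A male's assembly can have megabases of Y joined to an autosome, which would produce this expression pattern without any silencing.

Use the bisulfite alignments as a measure of DNA quantity. Divide each squirrel's coverage by its genome-wide autosomal level and plot it along chromosome 14, then along the rest. Work from unfiltered counts, because methylation pipelines often drop sites missing from one group.

If the block is autosomal, the sexes should match. If female coverage drops below about 30% of male coverage, consistently across animals, treat it as probable Y pending PCR. Compare it with the Sry region, located by homology, since stray X or repeat reads can lift real Y above that threshold.

Order primers that avoid similar X copies and test both sexes. At ideal efficiency, a single-copy Y target appears about one cycle after a two-copy reference in males and gives no specific product in females. With that result, remove the block from your autosomal analysis and cancel its methylation comparison, as there are no female promoters to measure.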